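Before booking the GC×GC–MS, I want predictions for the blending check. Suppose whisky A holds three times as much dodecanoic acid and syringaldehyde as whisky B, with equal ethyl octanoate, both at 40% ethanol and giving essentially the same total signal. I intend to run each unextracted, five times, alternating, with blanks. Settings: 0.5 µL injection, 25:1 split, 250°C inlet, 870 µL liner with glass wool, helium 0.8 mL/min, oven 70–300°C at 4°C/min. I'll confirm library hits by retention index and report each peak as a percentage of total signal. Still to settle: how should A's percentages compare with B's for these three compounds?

A should show about three times B's percentage for dodecanoic acid and syringaldehyde, and about the same percentage for ethyl octanoate. Each percentage is a peak area divided by the total signal, and since the totals match, the ratios follow the concentrations.

Both heavier compounds boil above 250°C, which raises the question of whether they could stay behind in the liner. However, an inlet need not reach a compound's boiling point. Nanogram quantities spread over hot glass wool evaporate readily into flowing helium, and both have ample vapour pressure at this temperature. The 0.5 µL of water and ethanol also evaporates quickly, giving very roughly 300–500 µL of vapour at typical inlet pressures, which fits the liner. Any modest discrimination against heavier compounds would remove a similar fraction from both whiskies, because their ethanol content and injection conditions match, so it would cancel in the comparison.

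Alternating the five replicates spreads drift evenly. The predicted A:B ratios are about 3:1 for dodecanoic acid, 3:1 for syringaldehyde and 1:1 for ethyl octanoate.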